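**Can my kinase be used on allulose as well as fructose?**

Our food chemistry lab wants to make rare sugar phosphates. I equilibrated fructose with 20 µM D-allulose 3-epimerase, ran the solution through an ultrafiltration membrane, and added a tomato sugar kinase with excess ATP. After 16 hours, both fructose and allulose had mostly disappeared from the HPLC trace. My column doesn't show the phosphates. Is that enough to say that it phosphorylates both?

**Best answer**

No, because you may have made nothing but fructose phosphate. If some epimerase crossed the membrane, it would turn allulose back into fructose as the kinase used the fructose up.

Very little is needed. Below saturation, the half-life for this route can be as short as 0.69/((kcat/Km) × [epimerase]). Suppose the efficiency is 1,000 per molar per second and 1% got through, giving 0.2 µM. That works out at about an hour. Such carryover has been inferred in one sugar-nucleotide system, which doesn't tell us how likely it is with yours. Here is how to find out, with the first two steps mattering most.

1. Put extra fructose into kinase-free filtrate, enough to shift the sugar ratio clearly, and incubate for 16 hours. Rising allulose means that interconversion is still running. Without the extra fructose, the ratio would sit at equilibrium either way.

2. Get a method that sees the phosphates, such as anion-exchange chromatography or NMR, and sample early as well as late. Direct use of both sugars should give two products. Make sure they would be resolved, since mass alone cannot distinguish them. Fructose phosphate in excess of the fructose initially in the filtrate indicates replenishment.

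3. If the filtrate is active, try heat inactivation or affinity removal. Check that the sugars are unharmed and redo step 1. Then restore epimerase to one portion. If allulose disappears faster there, it is probably leaving by way of fructose.

4. Give the kinase pure fructose and pure allulose in separate tubes, with no epimerase. Confirm that neither the buffer nor the kinase stock interconverts them.

5. Check that sugar consumed, sugar phosphate made and ADP released agree, relative to a tube without kinase.

Claim allulose once you see its phosphate formed without interconversion. Missing sugar peaks can't establish that.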